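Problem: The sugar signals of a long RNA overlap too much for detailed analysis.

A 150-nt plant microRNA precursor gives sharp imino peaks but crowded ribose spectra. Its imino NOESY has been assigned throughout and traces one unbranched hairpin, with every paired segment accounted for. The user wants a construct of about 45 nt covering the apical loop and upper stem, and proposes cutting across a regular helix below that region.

Cut across the assigned helix as proposed, removing both strands at the same base pair. One construct and a confirming overlay should be enough.

Truncation becomes unpredictable when a multidomain RNA has an unassigned spectrum and its ends must be guessed from a model. A cut may then leave half a helix free to pair elsewhere, or remove a terminal residue that supports another domain. That situation calls for a 10-nt deletion series, asymmetric cuts continued past failures, and a final scan in single nucleotides. Here the assignments already establish the pairing, and they show a single rod. A level cut strands no pairing partner, and there is no second domain to disturb, so the search would add little.

1. Choose a run of Watson–Crick pairs below the region of interest. Leave several intact pairs between the cut and the nearest bulge or internal loop.

2. End the stem with two G–C pairs, adding them if necessary. They limit fraying and provide a good start for T7 transcription. Record which residues are not native.

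3. Transcribe the RNA and purify the correct length. Heat it in dilute solution and cool it quickly on ice to favour the hairpin over a duplex dimer.

4. Exchange it into the buffer used for the precursor, and check for a single species on a native gel.

5. Record a 1D imino spectrum at the same temperature and overlay it on the precursor's. Lower-stem peaks will be gone, peaks beside the cut may shift, and added pairs may contribute their own signals. The remaining upper-stem peaks should stay in place.

6. Confirm the sequential connections in an imino NOESY, transfer the assignments, and proceed to the ribose experiments.

If an unexpected second set of peaks appears, check for dimer and transcript length heterogeneity before redesigning the construct.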